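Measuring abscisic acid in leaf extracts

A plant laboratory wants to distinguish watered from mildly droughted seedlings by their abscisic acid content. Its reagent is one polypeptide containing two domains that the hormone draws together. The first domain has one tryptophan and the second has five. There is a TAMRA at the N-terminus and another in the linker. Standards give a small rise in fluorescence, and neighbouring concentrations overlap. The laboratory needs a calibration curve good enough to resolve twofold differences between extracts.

Most people would first add replicates and raise the detector gain. Averaging helps slowly, and gain amplifies the background too. Concentration error is roughly the fluorescence noise divided by the calibration slope, so improve the sensor before calibrating it.

Rebuild it with one N-terminal dye, preferably ATTO520, followed by about eight flexible residues, the five-tryptophan domain, about fifteen flexible residues and the other domain. Tryptophans quench by contact, so they should be near the dye. Omit the linker dye. Although double labelling helps some antibody sensors, the dyes may quench each other with or without hormone, and only released quenching gives signal. These rules rest on one other domain pair, so compare the new construct with the old.

Next, titrate standards in hormone-free extract, include a solvent control, and fit a four-parameter logistic curve. Dilute unknowns onto its steep region. Even a good sensor may brighten only about one and a half times, so confirm that twofold steps clearly exceed replicate scatter before comparing seedlings.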